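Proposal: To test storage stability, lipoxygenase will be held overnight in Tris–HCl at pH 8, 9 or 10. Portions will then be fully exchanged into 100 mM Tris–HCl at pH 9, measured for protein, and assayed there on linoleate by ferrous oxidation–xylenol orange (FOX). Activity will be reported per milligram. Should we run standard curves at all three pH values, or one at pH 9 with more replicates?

Review: Uneven protein recovery might seem a problem, but protein is measured after the exchange. The design also resembles those in which a treatment enters the detection step and changes its sensitivity, so that equal amounts read unequally. FOX has that weakness, for reasons unknown. Even with excess acid, hydroperoxide in Tris at pH 10 can give double its pH 8 signal, inflating apparent activity.

For this to happen, the different buffers must reach the reagent. Here they are removed before any product forms, and every sample arrives in the same pH 9 solution.

Take the second option. Prepare one curve and blank in the assay buffer, convert all control-corrected readings with that slope, and spend the spare wells on replicates.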